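A gap in a nucleosome map is easily read as bare DNA. Yet fragile nucleosomes may sit there, cut by the mapping enzyme into pieces shorter than the analysis accepts. The size filter itself creates the gap.

Similarly, an antibody may seem to recognise few viral strains when activity is defined as 50% inhibition. Strains that it consistently inhibits by a third all count as resistant. In each case, a rigid boundary turns a weaker class into an apparent absence.

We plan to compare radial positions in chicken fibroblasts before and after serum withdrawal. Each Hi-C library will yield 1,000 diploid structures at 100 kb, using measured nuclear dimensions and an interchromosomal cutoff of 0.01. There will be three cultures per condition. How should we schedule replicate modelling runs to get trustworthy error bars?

The parts match as follows.

- The cutoff acts like the size filter and the 50% rule.
- Uncommon contacts between chromosomes resemble the short fragments and partial inhibition.
- The likely artefact is misplacement shared by every run, so narrow error bars could surround wrong positions.

Schedule calibration before replication. Human models of 1,000 genomes at 200 kb need a cutoff near 0.002, since even 0.008 drops rare contacts that collectively set radial positions. That simulation-based value needs checking for chicken at 100 kb. Designate one population as ground truth, simulate its contacts, and reconstruct it in triplicate at several cutoffs around 0.002. Adopt one that recovers its radial profiles, and only then book replicate runs for all six cultures.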